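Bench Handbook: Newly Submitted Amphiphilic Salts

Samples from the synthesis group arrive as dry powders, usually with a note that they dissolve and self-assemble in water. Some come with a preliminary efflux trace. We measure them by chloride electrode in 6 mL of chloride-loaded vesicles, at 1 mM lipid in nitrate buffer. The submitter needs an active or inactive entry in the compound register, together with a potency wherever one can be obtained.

1. Dissolve the powder at 5 mM in neat DMSO, even if it has already tested negative from water. Plain-water stocks can hide transport by these compounds, so an aqueous negative alone never justifies an inactive entry.

2. Inject 120 µL directly into the stirred vesicles for 10 mol%. Avoid predilution in buffer, which reintroduces aqueous delivery.

3. Add 60 µL more per further 5 mol% in fresh runs, because weak transporters need high doses. Keep the stock concentration constant, as it can affect aggregation.

4. Pair each volume with a DMSO blank, and stop when solvent leakage becomes appreciable, since it mimics transport.

5. Fit corrected 270-second efflux to the Hill equation to obtain the dose for 50% release.

6. Cross-check representatives from water and 95:5 water/ethanol at the same dose with the same vesicles. Our default derives from one family, and other labs' findings vary. Water/ethanol can match DMSO in pH-gradient assays, and the difference is unexplained.

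7. Examine mixtures at stock concentration by quantitative proton NMR with an internal standard. Missing signal reveals large aggregates, which can form even in DMSO.

8. Register the stock solvent and concentration, because potency may depend on both.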